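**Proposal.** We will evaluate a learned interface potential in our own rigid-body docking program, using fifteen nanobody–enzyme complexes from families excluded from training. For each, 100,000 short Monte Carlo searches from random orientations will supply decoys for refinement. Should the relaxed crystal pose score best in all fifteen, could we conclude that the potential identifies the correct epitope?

**Review.** Memorisation would be most reviewers' objection, but the excluded families answer it reasonably well. My concern is the unequal effort needed to enter the comparison: the correct solution is supplied, whereas incorrect ones must be stumbled upon. A test built this way overstates success, because an alternative that is never found never gets scored.

Your potential could prefer another face of the enzyme, with a funnel too narrow for the short searches to hit. Fifteen wins would then show only that the crystal poses beat these particular decoys. Random-start RosettaDock has this weakness even at 100,000 decoys, missing false funnels deeper than the native. Whether your program shares it is unknown, but its design gives grounds to check.

Please add replica exchange ahead of refinement, since further work on the leading clusters, or agreement between halves of the data, cannot speak for unexplored sites. Use four independent runs with three temperatures, tuned so that the nanobody repeatedly leaves and rebinds. Refine the cooler levels broadly and identically to the reference, without trusting coarse rankings. Claim provisional success only for targets where the runs converge and the crystal basin remains clearly lowest.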